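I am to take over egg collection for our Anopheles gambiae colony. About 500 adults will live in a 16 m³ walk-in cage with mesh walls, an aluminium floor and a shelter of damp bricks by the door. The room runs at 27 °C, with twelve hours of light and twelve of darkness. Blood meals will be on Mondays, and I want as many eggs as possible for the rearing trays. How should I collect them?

Whatever I put out, the insects have to find it themselves, and it will be tiny beside everything else they could choose. When a small target sits in a large surface offering a similar cue, animals may use either, and I only get what reaches the target.

My target would be a dish covering well under one percent of the floor, and the females will be searching at night. Shiny aluminium probably looks like water to them. That explanation is untested, but in big dark cages with such floors, this species often does lay on the metal. I would lose those eggs, and might blame Monday's feed for the half-empty trays.

So the dish needs its own dim light through the dark hours. On Wednesday or Thursday, I'll put a soaked sponge in a 16 cm Petri dish, cover it with filter paper and set it beside the bricks before dusk. I'll aim a cool lamp at it, with as little spill onto the aluminium as I can manage. No brightness has been established, so I'll start with the faintest that visibly picks out the dish. The room lights can keep their cycle, provided their timer doesn't also cut my lamp. In the morning I'll remove the dish, switch off the lamp and inspect the floor for eggs.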